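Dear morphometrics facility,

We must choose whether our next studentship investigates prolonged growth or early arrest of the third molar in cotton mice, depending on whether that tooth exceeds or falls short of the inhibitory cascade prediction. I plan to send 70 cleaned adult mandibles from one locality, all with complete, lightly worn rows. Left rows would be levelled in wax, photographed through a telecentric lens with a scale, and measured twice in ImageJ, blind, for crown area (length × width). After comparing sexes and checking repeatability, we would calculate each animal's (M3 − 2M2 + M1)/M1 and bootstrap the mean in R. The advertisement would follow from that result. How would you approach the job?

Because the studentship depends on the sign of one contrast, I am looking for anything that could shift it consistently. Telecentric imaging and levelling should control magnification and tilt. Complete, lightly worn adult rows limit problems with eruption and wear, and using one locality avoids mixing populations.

What remains is the choice of area to stand for size. It is the cascade's original variable, but crown length is a reasonable measure too, and I see no firm ground for letting either alone speak for how long a tooth grew. Would you write the same advertisement from both?

You might not, if widths follow a different pattern from lengths. Suppose, purely for illustration, that the relative lengths are 1.00, 0.75 and 0.55. The predicted third molar is 0.50, so it looks oversized. Now let the second molar be just eight percent wider than the other two. The areas are 1.00, 0.81 and 0.55, the prediction rises to 0.62, and the same tooth falls short. I cannot tell whether your mice behave this way, but it takes very little difference in shape, and an analysis of area alone would look precise and repeatable regardless.

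I would photograph and measure as you propose, then run the whole analysis in parallel for length and area on identical specimens. Commit to prolonged growth or early arrest as the student's hypothesis only if both bootstrap intervals exclude zero in the same direction. Failing that, report the result for each measure, look at how width changes along the row, and leave the direction open in the advertisement.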